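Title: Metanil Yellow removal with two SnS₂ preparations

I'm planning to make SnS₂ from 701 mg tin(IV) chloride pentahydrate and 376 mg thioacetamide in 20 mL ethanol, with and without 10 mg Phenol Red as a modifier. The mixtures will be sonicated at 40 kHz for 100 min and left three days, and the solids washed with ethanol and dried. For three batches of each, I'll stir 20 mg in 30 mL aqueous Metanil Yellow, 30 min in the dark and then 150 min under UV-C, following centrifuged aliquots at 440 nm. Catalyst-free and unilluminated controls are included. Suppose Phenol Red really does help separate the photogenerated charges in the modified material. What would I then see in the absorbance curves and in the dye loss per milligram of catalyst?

Let's follow the Phenol Red first, because its acidic form also absorbs near 440 nm. We make at most about 365 mg of SnS₂, so complete retention would put roughly 0.5 mg in each test, enough to interfere badly if released. However, most should leave in the ethanol liquor and washes. Releasing 1% of that maximum adds roughly 0.01 absorbance, while 10% adds roughly 0.1. With thorough washing we expect a small offset, which we can check by irradiating modified powder in plain water.

Next, Metanil Yellow can stay dissolved, react, or leave adsorbed on the centrifuged pellet. If the modifier increases surface area, we could get more removal without better charge separation. The unilluminated controls account for ordinary adsorption, and the catalyst-free control shows direct photolysis. Extra area could still contribute to the light-driven rate, but that limits our proof of mechanism. To hide the supposed benefit, accessible area would have to fall enough to offset it, and nothing here points to that.

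So we expect an initial dark drop for both powders, then a steeper decline under UV-C for the modified one, while the dark controls level off. Dye loss per milligram is the concentration drop times 0.030 L divided by 20 mg, measured from the end of the dark period and compared with the controls. It should be higher for the modified powder, although the gap will close if both approach complete bleaching. That shows better decolourisation per mass, without by itself proving charge separation or mineralisation.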